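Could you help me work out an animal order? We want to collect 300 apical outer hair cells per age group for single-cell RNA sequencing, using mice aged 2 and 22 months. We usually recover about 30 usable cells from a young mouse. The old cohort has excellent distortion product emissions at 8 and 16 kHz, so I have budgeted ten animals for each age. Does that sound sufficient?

Count apical outer hair cells in a few young and old mice of your strain before ordering. Excellent emissions can persist with roughly half to three quarters missing locally, and the apex can deteriorate first.

Label whole mounts with phalloidin and anti-myosin VI, then count several 100 micrometer stretches within your collection region. Divide old density by mean young density, and divide your ten animals by that fraction. You might need twenty to forty, or more if old cells isolate poorly. That range rests on limited evidence, so let your counts set the order.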